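A droplet of drug separating from solution can crystallize and remain round. If it adopts an unfamiliar crystal form, its marker Raman band may also still match the amorphous drug, and only a test such as diffraction reveals the change. Any measurement on which two forms coincide will report them as one.

**Worked case**

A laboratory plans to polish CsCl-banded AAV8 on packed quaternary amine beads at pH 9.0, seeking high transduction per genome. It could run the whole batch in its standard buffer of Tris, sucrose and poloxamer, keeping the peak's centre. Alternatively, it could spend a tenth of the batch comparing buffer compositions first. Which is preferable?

The peak's centre, like the marker band, may represent two forms. The counterpart of the unfamiliar crystal is a full capsid displaying VP1's N-terminus, normal in density and, on modest evidence, less potent. A centre cut could retain it while suggesting purity.

Compare buffers, and make magnesium the variable. On quaternary amine monoliths, these AAV8 particles largely coelute with normal ones without magnesium but form a late peak at 10 mM MgCl₂. Beads may behave differently, so try 2, 5 and 10 mM in small runs. Test any late peak for exposure, using intact particles and an antibody against VP1's unique region. Scale up the condition that separates it best, and omit it from the pool.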